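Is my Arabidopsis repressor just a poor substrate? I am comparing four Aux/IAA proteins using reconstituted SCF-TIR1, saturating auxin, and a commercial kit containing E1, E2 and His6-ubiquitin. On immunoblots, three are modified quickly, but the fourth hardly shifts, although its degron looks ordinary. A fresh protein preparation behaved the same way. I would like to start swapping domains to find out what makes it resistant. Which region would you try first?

Swap the ubiquitin before you swap any domains. With a single ligase, one substrate can tolerate His6-ubiquitin while another is modified poorly with it and efficiently without the tag. You could spend months mapping sensitivity to a kit component, and your three working repressors do not exclude that.

Set up the slow repressor and a fast one, each with kit ubiquitin and with the same concentration of untagged ubiquitin. Match the auxin, E2 and ligase, and include ligase-free controls. Sample from 0 to 90 minutes, densely at first, and probe for the repressor. The fraction converted is 1 − U(t)/U(0), with U taken from the unmodified band on an unsaturated exposure.

Rescue of the slow protein alone means the kit skewed your comparison. A similar boost to both points to generally poor tagged ubiquitin. If nothing changes, check folding, TIR1 binding and another E2 before cloning. Any order you publish should rest on initial ligase-dependent rates with untagged ubiquitin.

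Evidence for this effect is limited and may not extend to TIR1, so let the side-by-side test decide.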